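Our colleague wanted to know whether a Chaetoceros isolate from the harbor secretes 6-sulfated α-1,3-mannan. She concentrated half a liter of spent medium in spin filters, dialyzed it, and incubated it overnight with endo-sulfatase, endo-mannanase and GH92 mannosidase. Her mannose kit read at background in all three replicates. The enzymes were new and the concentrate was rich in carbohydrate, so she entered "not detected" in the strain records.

The entry should read "inconclusive." Spin filters and dialysis retain other polymers, and active enzymes can fail entirely on such concentrates. She should enrich the mannan by anion exchange, initially washing with 1.35 M NaCl and eluting with 2.5 M, then desalt and digest again. Her kit also needs an exo-acting mannose-6-sulfate sulfatase added beforehand, because the three enzymes mostly leave the sugar sulfated. A repeat negative counts only if pure mannan spiked into the purified sample gives about the same signal gain as in buffer.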